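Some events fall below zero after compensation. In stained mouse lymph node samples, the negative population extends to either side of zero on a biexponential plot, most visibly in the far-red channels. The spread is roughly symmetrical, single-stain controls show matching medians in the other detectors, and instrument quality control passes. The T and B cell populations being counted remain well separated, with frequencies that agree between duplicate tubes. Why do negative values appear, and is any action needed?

Nothing is wrong, and no corrective action is needed. Negative values are expected in properly compensated data.

Every fluorescence measurement carries some random error from photon counting and electronic noise. The instrument subtracts a baseline, and compensation then subtracts the estimated spillover from other dyes. For a cell with little true signal in a channel, that subtraction is sometimes slightly too large and sometimes slightly too small, so the population spreads to either side of zero. Compensation corrects the average spillover but cannot remove the noise that came with it. Far-red channels often show this most because they tend to detect fewer photons and receive spillover from several dyes, particularly tandems.

Overcompensation looks different: the population's median slides downwards as brightness in another channel increases. Your symmetrical spread and matched single-stain medians argue against that, and the clear separation and agreeing duplicates show that counting is unaffected.

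Keep the matrix as it is and carry on. Set the biexponential scale so that the whole negative population is visible, use the same scaling across samples, and extend negative gates far enough below zero to include those events. If you report intensity, use medians, since ordinary geometric means cannot handle negative values.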